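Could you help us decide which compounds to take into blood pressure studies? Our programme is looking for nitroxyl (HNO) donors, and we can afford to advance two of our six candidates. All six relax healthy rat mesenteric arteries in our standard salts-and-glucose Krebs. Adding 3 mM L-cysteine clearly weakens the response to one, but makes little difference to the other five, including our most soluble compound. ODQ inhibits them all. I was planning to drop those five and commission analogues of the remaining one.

Retest with EDTA in the buffer before you drop anything. In chelator-free Krebs, 3 mM cysteine can fail to inhibit even Angeli's salt in healthy mesenteric arteries, although it was added only minutes before. EDTA restores the effect. Your five negatives are therefore inconclusive, and you could be discarding your best donor. The clear inhibition of the sixth still stands.

1. Use about 26 µM EDTA in the Krebs from mounting onwards. It probably prevents copper from oxidising HNO to NO, although that mechanism remains unproven.

2. Record full curves for all six candidates and Angeli's salt in parallel, with and without a five-minute pretreatment with 3 mM cysteine. The case for EDTA rests on one donor in this artery, and metal contamination varies, so confirm that Angeli's salt is inhibited in your baths. Repeat that control in any disease model you add, since success in diabetic vessels does not validate healthy ones.

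3. Subtract the pEC50 with cysteine from the control value to get ΔpEC50, and convert it to a fold shift as 10^ΔpEC50. Tabulate ΔpEC50 and the change in maximal relaxation with confidence intervals. Accept either reduced potency or a reduced maximum as inhibition.

4. Check for NO in separate rings with 100 µM hydroxocobalamin, given 15 minutes ahead. DEA/NO should move about four- to eightfold. Resistance to hydroxocobalamin does not validate the cysteine test, and your ODQ data cannot sort the candidates because ODQ inhibits responses to both species.

5. Make the selection. Keep candidates that are inhibited along with Angeli's salt. Lower the priority of those unaffected while the control is inhibited, since that argues against extracellular HNO. If neither candidate nor control is inhibited, fix the assay before deciding.

Seek independent chemical evidence of HNO release for your two finalists before the animal work. Cysteine can also inhibit other dilators, such as sulfide donors, so sensitivity to it is supportive evidence only.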